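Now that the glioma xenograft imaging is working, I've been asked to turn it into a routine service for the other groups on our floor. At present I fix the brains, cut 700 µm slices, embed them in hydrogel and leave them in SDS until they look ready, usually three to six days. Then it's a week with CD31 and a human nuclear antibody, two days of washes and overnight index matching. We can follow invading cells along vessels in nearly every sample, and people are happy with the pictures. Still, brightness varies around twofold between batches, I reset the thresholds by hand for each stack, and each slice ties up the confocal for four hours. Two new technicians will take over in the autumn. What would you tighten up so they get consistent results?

I'd start by replacing "until they look ready" with a fixed clearing time, since that and fixation are the likeliest sources of your twofold variation.

- Standardize fixation, for example perfusion followed by 24 hours in 4% paraformaldehyde at 4°C, and require it of submitting groups.
- Compare one, two, three and six days of SDS on neighboring slices, at fixed temperature and volume. In brain slices at 37°C, labeling depth can already fall by day three, probably through epitope damage. This varies between labs and tumor may need longer, so check both antibodies' brightness against depth. Adopt the shortest time that gives even staining through dense tumor, even if the slices don't yet look clear.
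- Buy large antibody lots, fix the volume per slice and agitation, and check the matching solution's refractive index.
- Include a reference xenograft slice in every batch and image fluorescent beads each session. If the beads drift, check the microscope. If only the tissue does, check processing.
- Lock acquisition settings and replace hand thresholds with one script, normalized to the reference and validated against manually scored stacks. If that struggles, train an ilastik classifier across several batches.
- Take a low-power overview, then image regions chosen by a written rule. Try 2 to 3 µm steps and less averaging, confirming that cell-to-vessel distances hold. Run full scans overnight.

Before autumn, have both technicians independently process slices from one brain using only your written protocol. Agree on pass criteria beforehand, such as counts within 15% of yours, and rewrite any step they have to ask about.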